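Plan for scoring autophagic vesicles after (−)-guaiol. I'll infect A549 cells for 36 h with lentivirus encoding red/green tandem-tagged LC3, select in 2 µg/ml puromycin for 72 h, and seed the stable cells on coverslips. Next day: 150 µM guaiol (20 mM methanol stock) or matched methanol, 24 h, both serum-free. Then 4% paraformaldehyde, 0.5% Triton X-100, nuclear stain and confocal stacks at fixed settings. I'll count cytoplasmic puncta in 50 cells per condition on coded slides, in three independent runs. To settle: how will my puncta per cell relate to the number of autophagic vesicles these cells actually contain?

LC3 is attached to phosphatidylethanolamine on autophagic membranes, which concentrates the tag into dots against a diffuse background. Autophagosomes fluoresce red and green, while acidic autolysosomes lose green and retain red. Red puncta therefore cover both stages, even if fixation restores some green by neutralising the pH.

Could some dots be clumps of tagged LC3 with no membrane? That mainly happens at the very high expression reached in transient transfection. A selected lentiviral population usually expresses much more moderately, and both conditions come from the same population. To distort the count, clumps would have to rival the many real vesicles in cells starved of serum for 24 h, which is unlikely at this expression level.

Puncta per cell should therefore be a good approximation of the number of LC3-labelled autophagic vesicles, running slightly low where dots are faint or too close to resolve. I'll count each red-positive dot once through the stack, whether or not it is also green, and compare guaiol with methanol using the three run means.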